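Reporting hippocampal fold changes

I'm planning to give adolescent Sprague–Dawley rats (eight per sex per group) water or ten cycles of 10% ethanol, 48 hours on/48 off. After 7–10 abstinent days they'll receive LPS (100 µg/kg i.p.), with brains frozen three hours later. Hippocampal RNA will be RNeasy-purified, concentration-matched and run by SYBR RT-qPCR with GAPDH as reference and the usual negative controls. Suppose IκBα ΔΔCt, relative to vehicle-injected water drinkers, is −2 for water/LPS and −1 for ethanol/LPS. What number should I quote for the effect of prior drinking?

The IκBα transcript is made in hippocampal vascular cells, glia and other cells as LPS-driven signalling activates NF-κB. Freezing captures the balance of synthesis and decay at three hours. The message is long enough to be retained on an RNeasy column, and losses during extraction and reverse transcription should be similar across groups and largely cancel against GAPDH. With amplification near doubling per cycle, ΔΔCt values of −2 and −1 correspond to four and two times the water/vehicle level.

The reference could distort this if treatment changed GAPDH itself. Both groups being compared receive LPS, however, so a shared LPS effect cancels. To explain the whole one-cycle gap, GAPDH would have to be twice as abundant in former drinkers, a week or more after their last ethanol. That is unlikely in bulk hippocampus, and with concentration-matched RNA it would show up as a raw GAPDH Ct about one cycle earlier.

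The last step is the choice of denominator. Both values share a calibrator, which drops out on subtraction: −1 − (−2) = +1 cycle, giving a ratio of 0.5. This compares expression reached after LPS. Calling it a halving of inducibility would additionally require ethanol/vehicle animals to show an unchanged baseline, but that does not affect the comparison of challenged animals.

Quote 0.5-fold: prior drinkers had about 50% less hippocampal IκBα mRNA than water drinkers three hours after LPS, at twofold versus fourfold the water/vehicle level. Calculate the confidence interval on the ΔCt difference between the two LPS groups, then convert its limits to fold changes.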